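A mouse starts running, and its brain, filmed through the cleared skull, brightens. The glow is supposed to report calcium in neurons. Yet it can rise even in mice whose fluorescent protein ignores calcium. Blood absorbs the light, and narrowing vessels possibly let more through.

The difficulty extends well beyond brains. Whenever a specimen's other contents emit or absorb at the wavelengths being watched, their effects are easily attributed to the thing under study.

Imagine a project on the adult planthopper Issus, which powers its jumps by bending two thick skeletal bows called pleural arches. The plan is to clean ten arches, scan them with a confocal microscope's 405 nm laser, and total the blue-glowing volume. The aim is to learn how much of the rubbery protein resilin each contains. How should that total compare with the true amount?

Expect it to run high. Like the blood, the arch's stiff chitinous cuticle affects a channel meant for something else, although it does so by adding blue light of its own. Resilin, meanwhile, responds best near 320 nm and is probably excited poorly by this laser. The size of the overestimate hasn't been measured, but the spring would seem more rubbery than it is.

Neuroscientists can image control mice to estimate their artifact. With two materials packed into one arch, the practical answer is to label one, since their natural glow doesn't separate them adequately. Soak the arches overnight in Acridine Orange at 0.01 mg/ml, in buffered saline with 1% Triton X-100. Image the stained resilin using 488 nm light, collecting 520–580 nm, and the cuticle using 405 nm, collecting 410–465 nm. Outline resilin from the dye first, then count the remaining blue material as cuticle.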